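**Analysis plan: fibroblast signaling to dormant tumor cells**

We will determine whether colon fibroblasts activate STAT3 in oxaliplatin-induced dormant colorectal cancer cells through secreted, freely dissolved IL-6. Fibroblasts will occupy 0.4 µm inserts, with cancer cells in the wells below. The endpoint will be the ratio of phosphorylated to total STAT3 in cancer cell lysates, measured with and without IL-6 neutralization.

The insert comparison will be the primary analysis. A negative insert needs a conditioned-medium follow-up when lipid transfer is at issue, because neutrophil lipid label can reach these recipients in medium without detectably crossing the insert. Here the factor is dissolved IL-6, which passes readily through 0.4 µm pores, so the standard design applies.

Each independent experiment will include empty inserts, fibroblast inserts, and fibroblast inserts with either neutralizing or isotype antibody. Recombinant IL-6 in an empty insert will serve as the positive control. Volumes and harvest times will be identical across conditions.

We will average replicate wells, log-transform the STAT3 ratios, and estimate two paired differences with confidence intervals: fibroblast versus empty inserts, and neutralizing versus isotype antibody. Runs with a failed positive control will be repeated.

An increase beneath fibroblasts will establish that signaling needs no contact, and its reduction by neutralization will support a role for IL-6. If there is no increase despite a working positive control, we will report no detectable activation under these conditions.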